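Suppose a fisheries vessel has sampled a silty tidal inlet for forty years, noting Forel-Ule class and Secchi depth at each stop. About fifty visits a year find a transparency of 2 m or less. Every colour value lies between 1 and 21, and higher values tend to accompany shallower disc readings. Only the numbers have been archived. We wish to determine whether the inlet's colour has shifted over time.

Most people would first correlate colour with year. Consider, however, how a reading is produced.

With both the Forel (1-11) and Ule (12-21) sets aboard, water of class C is recorded as roughly C. With Forel alone, any recorded value R satisfies R ≤ 11. For brown water the shortfall is therefore at least C − 11, so unchanging class 17 water gains six or more classes when the second set arrives. All values remain legal.

To distinguish the two cases, let p be the fraction of turbid samples reaching 12 in known full-scale years. A year with n comparable samples should yield about n × p such readings with both sets, and zero with one. If p were 0.6, our fifty visits should yield thirty.

Hence we count high readings annually and treat almost none, against many expected, as a probable cap, documented or not. Deleting only turbid rows would select for clear water, so we remove those periods whole and test from when high classes persist.

These figures are illustrative. Check real records by comparing periods at equal transparency, station and season.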